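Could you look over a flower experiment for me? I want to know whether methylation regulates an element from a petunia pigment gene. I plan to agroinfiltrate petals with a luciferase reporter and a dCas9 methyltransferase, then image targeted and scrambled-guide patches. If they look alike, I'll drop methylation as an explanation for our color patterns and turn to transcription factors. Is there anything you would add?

I would add targeted demethylation before dropping anything. In agroinfiltrated Nicotiana benthamiana leaves, a reporter can show no noticeable gain with a methyltransferase and yet dim markedly when TET1 is aimed at it. That is established for one methylation-activated element in leaves, so in petals you should regard your reporter's initial methylation as unknown. Matching patches would leave your question open.

Keep the element upstream of a 35S minimal promoter and luciferase, and add UBQ1-driven dCas9-TET1cd and a guide to that construct. The TET1 domain oxidizes 5-methylcytosine, letting you ask whether any methylation already present is doing something. Choose a guide at each end and one in the center, and give each its own construct, since some guides can miss a response.

Pair each with catalytically dead TET1cd. Keep your scrambled guide, and add dCas9 alone and a methylation-independent element such as LAP1.

Infiltrate this set in the same session as the methyltransferase, apply luciferin, and image. Keep pursuing methylation if even one guide reproducibly shifts your element's signal with active TET1cd while the controls hold steady.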